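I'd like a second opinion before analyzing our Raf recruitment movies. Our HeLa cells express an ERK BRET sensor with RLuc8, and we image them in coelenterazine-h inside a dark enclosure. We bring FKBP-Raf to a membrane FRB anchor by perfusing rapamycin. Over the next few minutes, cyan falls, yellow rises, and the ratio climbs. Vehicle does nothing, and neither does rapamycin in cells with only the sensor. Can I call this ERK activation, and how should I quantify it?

Yes, you can. A falling cyan signal can mislead when recruitment is triggered by light near 440 nm, which briefly dims RLuc8 with coelenterazine-h and inflates the ratio. You recruit Raf chemically in the dark, so that cause is absent, and your controls support the ordinary interpretation.

Subtract background from both channels, divide yellow by cyan for each cell, and normalize to its mean ratio before rapamycin. Keep all the early frames. Plot the time course beside your controls, and summarize its amplitude and timing across independent experiments.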